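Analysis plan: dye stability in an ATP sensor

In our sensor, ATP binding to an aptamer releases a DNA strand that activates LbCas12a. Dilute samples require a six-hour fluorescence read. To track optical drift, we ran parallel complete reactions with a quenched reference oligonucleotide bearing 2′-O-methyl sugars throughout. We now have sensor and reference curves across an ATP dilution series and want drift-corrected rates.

The reference shares its well with activated LbCas12a, which can cleave fully 2′-O-methyl strands as well as fully phosphorothioate ones. Its curve may therefore contain ATP-dependent cleavage, and dividing by it would distort the calibration.

We will rerun the series with a reference made wholly of locked nucleic acid (LNA). A mixed LNA and DNA strand is unsuitable because even good designs can yield fragments over several hours.

Protection has been examined for few strands, and findings vary among labs. We will therefore challenge both references and plain DNA, each at 200 nM, with 50 nM enzyme, 50 nM guide and 20 nM activator in sensor buffer at 37 °C for eight hours. Cleavage will be estimated as (F − F0)/(Fmax − F0), using the activated signal F, the same strand's activator-free signal F0, and the signal Fmax from equimolar, fully digested DNA bearing the same labels.

The LNA strand will be used for drift correction only if this value stays within noise of zero, plain DNA rises strongly, and timed samples show an intact band with nothing shorter on a denaturing gel.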